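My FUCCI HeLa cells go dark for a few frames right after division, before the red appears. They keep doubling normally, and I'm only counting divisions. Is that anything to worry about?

No, that dark gap is normal for FUCCI. The green geminin reporter is destroyed as cells exit mitosis, and the red Cdt1 reporter takes time to build up to a visible level, so newborn daughters briefly show neither colour. With the cells doubling normally and the red arriving afterwards, you can carry on as you are.

For counting, score each division once at a consistent event, such as the first frame in which you can see two daughters. If you use automated tracking, allow gap closing over slightly more frames than the dark period lasts, or follow the cells in phase contrast, so that the reappearing daughters are linked to their mother.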